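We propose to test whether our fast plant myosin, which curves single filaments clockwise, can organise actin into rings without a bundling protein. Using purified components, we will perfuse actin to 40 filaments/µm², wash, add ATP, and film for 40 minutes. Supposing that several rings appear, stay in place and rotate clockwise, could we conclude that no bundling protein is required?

The proposal uses one high level of an input without a gentler comparison. That often costs yield, because processes can be driven past their best. Yeast gene arrays, for example, can gain fewer copies from two powerful DNA nicks than from an unequal pair. Here, crowding apparently stabilises flow-aligned streams, so rings may well be fewer and later than at about 15 filaments/µm², where a fast motor can complete them in ten minutes.

This would matter if you were estimating the best yield or interpreting an absence of rings. Your question, however, is whether rings can form at all, and you are supposing that they do. An effect that suppresses rings cannot undermine that positive result. Run the experiment as written, and if those rings appear, conclude that no bundling protein is required under these conditions.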